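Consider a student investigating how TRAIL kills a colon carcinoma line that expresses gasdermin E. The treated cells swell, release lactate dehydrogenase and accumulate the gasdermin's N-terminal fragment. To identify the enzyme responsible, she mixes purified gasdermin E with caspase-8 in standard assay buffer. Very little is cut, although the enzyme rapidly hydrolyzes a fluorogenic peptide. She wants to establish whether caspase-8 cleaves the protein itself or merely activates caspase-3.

A protease should be tested across the pH range its cells reach before its action is called indirect. Dying cells can acidify, and caspase-8 cleaves gasdermin E much more readily at pH 6.5 than under standard conditions. Peptide hydrolysis shows that the enzyme is active, but cannot show that the buffer suits this protein.

1. Prepare 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Titrate portions to pH 7.4, 7.0 and 6.5 at 37 °C, and confirm that storage buffers cause no shift.
2. Incubate 2 µM gasdermin E in each, with and without 100 nM caspase-8. Withdraw samples at 0, 30 and 120 minutes. Enzyme-free tubes expose contaminating proteases.
3. At pH 6.5, verify that a caspase inhibitor and the D270A mutation each abolish the fragment.
4. At both extremes, assess specificity using caspase-8 on a known substrate and caspase-3 on gasdermin E.
5. Determine the fraction cleaved, f, on a single gel. Well below Km, kcat/Km ≈ −ln(1 − f)/(E × t), where E is active enzyme concentration and t is time. Reserve extra enzyme or dimer-stabilizing salts for cleavage that remains weak throughout.
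6. Measure intracellular pH during TRAIL treatment and match the assay to it. Deplete the caspases individually, because their shared site, Asp270, makes fragment size uninformative.
7. Oppose acidification with about 5 mM ammonium chloride, or impose it with about 20 mM lactic acid alongside TRAIL. Hydrochloric acid should reproduce the lactic acid effect, and sodium lactate should not. Since acidity can also favor upstream activation, only purified reactions isolate the cleavage step.

Conclusions should specify pH. Caspase-8 appears to bypass caspase-3 in acidified cells, but the evidence is limited and lacks rate constants or a mechanism. It does not establish equal efficiency or cleavage triggered by acidity alone. In neutral cells, caspase-3 remains the accepted route.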